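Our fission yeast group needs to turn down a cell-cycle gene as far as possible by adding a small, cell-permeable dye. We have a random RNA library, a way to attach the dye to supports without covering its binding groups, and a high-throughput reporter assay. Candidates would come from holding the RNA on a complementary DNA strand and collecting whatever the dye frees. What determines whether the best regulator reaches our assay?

Run column SELEX alongside that selection and search its late pools clone by clone. Recovery in each capture round equals the probability of docking multiplied by the probability of subsequent release. Folding that buries the docking site drives the first factor towards zero, however strong the regulator. Column recovery requires only dye binding, so such RNAs can survive among many nonswitching binders, leaving the pool apparently inactive. At frequency f, N clones miss them with probability about exp(−Nf), so screen 3/f for 95% detection. Evidence for how often this pays is sparse, so check whether your winners dock.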